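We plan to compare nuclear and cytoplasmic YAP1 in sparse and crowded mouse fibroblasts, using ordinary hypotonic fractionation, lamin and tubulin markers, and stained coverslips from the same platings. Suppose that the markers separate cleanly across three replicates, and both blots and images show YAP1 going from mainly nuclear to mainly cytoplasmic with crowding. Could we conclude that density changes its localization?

Best answer: Whenever you separate components, ask whether the separation itself could have pulled them apart. Gel filtration, for example, can split a pair of proteins held by opposite charges, so that real partners seem unbound. With YAP1, native lysis can let nuclear protein escape into the soluble fraction. Labs differ on this for unknown reasons, which is why fractions should be checked against immunofluorescence.

Your coverslips already supply that check. Leakage during fractionation cannot create a matching shift in cells that were never fractionated. DSP crosslinking is for visibly nuclear YAP1 that blots as soluble, or for measuring chromatin binding through harsh washes, and neither applies. Keep your ordinary protocol, and with that result, report that crowding shifts YAP1 from nucleus to cytoplasm.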